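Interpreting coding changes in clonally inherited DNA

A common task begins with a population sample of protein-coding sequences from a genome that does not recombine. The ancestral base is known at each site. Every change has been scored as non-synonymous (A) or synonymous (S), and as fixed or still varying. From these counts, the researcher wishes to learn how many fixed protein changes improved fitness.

Adaptive fixations are estimated as kA − kS × R, where k is divergence and R = PA/(PS + 1) uses polymorphism counts within a frequency window. R must represent every non-adaptive fixation, including weakly deleterious mutations carried by sweeps. These show up at high frequency, so the seemingly cautious 15–75% window tends to overestimate adaptation when they are common.

Diagnose before choosing. Divide derived frequencies at 15% and 75% into classes L, M and H. Let W be the class mean of i × p(i), zeros included, where p(i) counts variants present in i sequences. Compute D1 = R(L) − R(M), D2 = WA(M) − WA(H) and D3 = 2WA(H) − WA(M) − WS(H) × R(all), with whole-sequence bootstrap intervals.

- Hitchhiking gives clearly positive D1 alongside a positive estimate from M. Pool M and H.
- Clonal interference gives negligible D1, negative D2 and positive D3. Use M alone, because beneficial variants crowd H.
- Background selection gives strongly negative D2 and non-positive D3, with any D1. Both windows may fall far short, so consider asymptotic extrapolation.

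Present both estimates and their counts. Support comes only from constant-size simulations, and bottlenecks might imitate interference.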